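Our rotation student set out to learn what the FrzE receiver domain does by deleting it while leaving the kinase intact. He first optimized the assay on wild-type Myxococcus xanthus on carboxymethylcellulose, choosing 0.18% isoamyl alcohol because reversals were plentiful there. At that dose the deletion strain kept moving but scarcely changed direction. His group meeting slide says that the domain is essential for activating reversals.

The dose that suits wild type is a poor one for classifying this mutant. One might expect a strain without an inhibitor to join wild type at the plateau, but receiver mutants fall far below it. Their excess reversals appear only at lower doses, up to roughly 0.075%, though that boundary can shift.

He should first repeat the assay from zero to 0.18%, clustering doses around that boundary and including wild type and a kinase null. He should plot the rates without forcing saturation. To tell rare events from stick-slip motion, he should image fluorescent FrzS every 15 seconds for at least ten minutes per cell and divide pole-switching reversals by tracked time.

Then he should ask whether less signal helps. Deleting frzZ removes an amplifier, so it should restore moderate high-dose reversals to an overdriven strain and fail to rescue an inactive one. A frzZ single mutant provides the reference. Combining his deletion with hyperactive FrzCD will show whether the collapse also occurs without alcohol.

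A crossover plus rescue would justify calling the domain an inhibitor, with over-signaling as the likely but mechanistically unexplained cause.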